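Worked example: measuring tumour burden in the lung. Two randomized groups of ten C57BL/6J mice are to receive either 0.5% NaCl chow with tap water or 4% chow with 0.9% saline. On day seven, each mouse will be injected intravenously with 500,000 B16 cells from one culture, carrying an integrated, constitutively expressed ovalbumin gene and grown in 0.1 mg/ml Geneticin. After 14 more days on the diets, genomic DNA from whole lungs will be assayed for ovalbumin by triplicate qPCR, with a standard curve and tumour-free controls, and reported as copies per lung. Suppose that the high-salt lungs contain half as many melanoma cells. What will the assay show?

The high-salt lungs should contain about half as many ovalbumin copies. Normal mouse tissue lacks the gene, and both groups received cells from one culture with the same average copy number, so copies per lung should track melanoma cell number. A twofold difference corresponds to about one qPCR cycle at equal fractions of lung DNA.

Ovalbumin is also a foreign antigen, so one might wonder whether diet could alter its expression and hence how well the immune system sees the tumour. To distort this measurement, though, diet would have to change the number of gene copies per surviving cell. The assay reads genomic DNA, and a cell that makes less ovalbumin, or silences it completely, still supplies the same template. If altered recognition led to more killing, that would be a real fall in cell number, which the assay would correctly report. Cells that had physically lost the gene would be missed, but they would need to take over much more in one group than the other within just two weeks. With an integrated gene, a shared culture kept under selection and the same time without Geneticin, that is unlikely.

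The straightforward expectation holds. High-salt lungs will show roughly 50% of the control copies per lung, with amplification about one cycle later and the usual scatter between mice, while tumour-free lungs will give no specific signal.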